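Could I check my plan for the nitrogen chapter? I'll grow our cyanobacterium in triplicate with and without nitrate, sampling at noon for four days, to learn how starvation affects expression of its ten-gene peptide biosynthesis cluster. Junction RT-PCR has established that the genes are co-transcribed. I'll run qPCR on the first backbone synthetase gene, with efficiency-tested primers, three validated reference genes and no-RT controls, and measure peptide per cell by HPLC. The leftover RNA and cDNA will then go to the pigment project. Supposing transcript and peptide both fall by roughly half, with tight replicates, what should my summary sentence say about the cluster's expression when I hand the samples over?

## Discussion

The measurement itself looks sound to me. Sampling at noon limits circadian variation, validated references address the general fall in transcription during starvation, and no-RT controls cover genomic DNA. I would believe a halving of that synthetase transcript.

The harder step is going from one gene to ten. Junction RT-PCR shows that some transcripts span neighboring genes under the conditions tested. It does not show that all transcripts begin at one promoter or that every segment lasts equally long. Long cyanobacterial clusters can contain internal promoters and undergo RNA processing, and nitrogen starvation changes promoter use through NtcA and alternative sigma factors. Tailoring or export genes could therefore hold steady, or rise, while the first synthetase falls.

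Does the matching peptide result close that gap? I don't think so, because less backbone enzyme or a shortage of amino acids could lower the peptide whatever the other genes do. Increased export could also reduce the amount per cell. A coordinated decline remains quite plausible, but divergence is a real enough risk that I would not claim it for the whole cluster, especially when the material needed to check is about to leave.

How much checking would be enough? Adding a gene or two could expose a disagreement, but agreement would leave the rest unknown, since a promoter or processing site can separate even close neighbors. I would reserve cDNA from every culture and day, place an amplicon in each of the other nine genes, and plot each separately beside the peptide.

If all ten fall, the chapter can say that the cluster was downregulated. If the synthetases fall while tailoring or transport genes hold or rise, report them individually and note which track the peptide. I would confirm such a split by checking that the Cq difference between those genes shifts with starvation, which cancels reference gene error. A gene with a wide interval remains unresolved.

At the handover, write: "Nitrogen starvation roughly halved the first backbone synthetase transcript and peptide per cell; the other nine genes were not measured and may respond differently."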